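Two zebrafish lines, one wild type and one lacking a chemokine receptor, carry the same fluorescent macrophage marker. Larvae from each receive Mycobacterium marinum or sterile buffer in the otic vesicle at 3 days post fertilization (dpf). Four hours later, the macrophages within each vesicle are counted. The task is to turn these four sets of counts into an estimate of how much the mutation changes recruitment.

Start with where a responding macrophage can end up. It either enters the vesicle or remains in the adjacent tissue, so total recruitment is R = E + A, where E counts the entrants and A counts those remaining outside.

At 4 dpf, entry is reduced and cells accumulate around the ear. E then represents R poorly, and a surrounding band must be counted too. These larvae were injected at 3 dpf, however, when macrophages enter readily enough for E at four hours to reveal recruitment defects. The vesicle wall is therefore a suitable boundary, and the existing counts will serve.

Each interior count also includes a background, B, of resident and wound-attracted cells. Infected larvae give B + E on average, while buffer-injected larvae give B. For each line, it follows that:

E = mean infected count − mean buffer count.

Use each line's own controls, since background may depend on genotype. The mutation's effect is E(mutant) − E(wild type). Report it with a confidence interval that reflects variation among larvae in all four groups. A negative value indicates reduced recruitment.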